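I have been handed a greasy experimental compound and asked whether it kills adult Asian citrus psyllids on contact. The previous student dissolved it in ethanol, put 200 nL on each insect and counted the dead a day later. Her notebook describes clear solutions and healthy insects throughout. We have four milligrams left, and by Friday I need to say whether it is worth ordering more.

Raising the dose is the obvious move, but a fully dissolved lipophilic compound can still look inactive without surfactant, probably because it spreads and penetrates poorly on wax. I will first add 0.01% Tween-80 (100 µL of a 1% v/v stock, made up to 10 mL with ethanol), using this for every dose and control. That can lower the lethal dose tenfold or more. The evidence covers few compounds, so I will run matching doses in plain ethanol with their own control. Only if both fail will I try more compound or another solvent.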